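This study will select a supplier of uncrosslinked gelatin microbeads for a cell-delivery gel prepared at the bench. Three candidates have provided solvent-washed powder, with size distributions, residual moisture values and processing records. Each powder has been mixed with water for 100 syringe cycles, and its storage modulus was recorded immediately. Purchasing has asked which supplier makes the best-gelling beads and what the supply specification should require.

Stiffness measured straight after brief mixing depends on how quickly beads hydrate, which depends on how they were dried. High vacuum slows hydration even without heat, so ranking the existing readings could reject good beads over a reversible delay.

We will first extract drying conditions from each record and time absorption of a 20 µL water droplet, expecting about one second. Residual moisture will not substitute for this check.

Each powder will then be tested in triplicate, both immediately and after 60 minutes in water. We will mix 400 mg with 1.6 mL for 100 air-free cycles at one per second and 25 °C, then measure at 1 Hz and 0.5% strain. Bead sizes will be matched, since larger beads give much softer gels.

Rested values will rank gelling capacity, and recovery on resting will be attributed to delayed hydration. For immediate use, the specification will require 24 hours of air-drying at atmospheric pressure, 25 °C and about 25% relative humidity, without vacuum finishing. Vacuum-dried lots will require the hour's soak. Because the evidence covers only one gelatin, we will retest the chosen supplier's air-dried material before ordering.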